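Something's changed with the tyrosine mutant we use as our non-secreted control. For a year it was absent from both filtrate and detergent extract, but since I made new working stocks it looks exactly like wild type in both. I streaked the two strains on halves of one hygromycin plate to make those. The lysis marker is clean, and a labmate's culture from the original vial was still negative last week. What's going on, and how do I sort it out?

Your new mutant stock most likely contains wild type, either carried across the shared plate or picked from the wrong half. Both strains resist hygromycin, so selection would not catch it. The negative culture from the original vial points to the restocking, the clean marker argues against lysis, and reversion is very unlikely.

1. Set aside both new stocks, since the wild type could also be mixed or swapped.
2. PCR across the mutation from both stocks and the original vial, then Sanger sequence the products. Use one vector primer to avoid amplifying any chromosomal copy. A tyrosine codon in the mutant stock means the wrong strain, double peaks mean a mixture, and the mutation in your wild type stock means a swap.
3. Meanwhile, streak the original vial on its own plate, scraping it without thawing. Restreak a well-isolated colony, since mycobacterial clumps can seed mixed colonies. Do the same for wild type on a separate plate.
4. Sequence two or three clones, and confirm that the mutant protein is present in cells but absent from filtrate and extract before freezing master and working stocks.

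If the suspect stock sequences as pure mutant, grow it beside the original in the same medium and sequence the whole plasmid if they still differ. Either way, repeat any experiments that relied on the new stocks.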